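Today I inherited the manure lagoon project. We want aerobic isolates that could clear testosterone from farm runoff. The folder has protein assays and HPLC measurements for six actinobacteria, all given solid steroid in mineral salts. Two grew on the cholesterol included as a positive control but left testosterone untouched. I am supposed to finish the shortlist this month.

My first impulse is to drop those two. If they can reach cholesterol, surely they can reach something more soluble? But that inference fails. A bacterium can manage one steroid unaided and need a carrier for another, regardless of which dissolves better. The cholesterol control doesn't validate testosterone delivery.

Adding our usual detergent wouldn't settle it either, since a strain may respond only to cyclodextrin, or only to tyloxapol. Powder is already done, so I'll rerun every testosterone negative with each separately. I'll try 1% methyl-β-cyclodextrin and 0.1% tyloxapol, after checking tolerance on a substrate the isolates like.

For both, I need cells without testosterone to give background protein, and testosterone without cells to give recovery. I'll extract entire cultures, calculate removal as one minus the culture-to-control ratio, and inspect new peaks for metabolites.

Anything still inactive gets all three delivery conditions again with extra growth substrate. Evidence is too sparse to predict how many will turn positive. One repeatable success earns a place on the shortlist, with its conditions written alongside.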